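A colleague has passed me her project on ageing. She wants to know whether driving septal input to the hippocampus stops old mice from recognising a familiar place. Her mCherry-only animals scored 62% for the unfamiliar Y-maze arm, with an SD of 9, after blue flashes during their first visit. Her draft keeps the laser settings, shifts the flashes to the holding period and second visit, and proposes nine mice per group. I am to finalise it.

Before anything else, I need to run opsin-free old mice under the proposed timing. Flashes covering the holding period and scored visit can bring controls down to 50%, even when first-visit flashes do no harm. Her 62% therefore can't tell me whether there will be any preference to disrupt. Distraction is only the suspected explanation, and the evidence is modest, which makes our own check worthwhile.

I'll compare laser off, her original timing, and the proposed timing in tethered animals, counterbalancing sessions weeks apart. Opaque connector covers and flash habituation outside the maze seem sensible, though I can't count on them.

Meanwhile, I'll expect 50–55%. Her nine comes from 16 × SD²/D², which gives 80% power at two-sided 5%, with D set to the whole 12-point margin over chance. If controls reach 53%, I need 144 per group, and more for partial disruption.

If the pilot shows a clear preference, I'll recalculate from its mean and SD. If it doesn't, I'll suggest rewarded T-maze alternation as a related, though different, memory measure.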